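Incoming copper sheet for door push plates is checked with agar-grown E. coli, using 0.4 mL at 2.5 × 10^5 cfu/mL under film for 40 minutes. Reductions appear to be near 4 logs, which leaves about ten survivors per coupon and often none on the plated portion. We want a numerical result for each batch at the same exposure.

The usual approach keeps inocula dilute lest cells soak up the copper, but this sacrifices range. On solid copper, expect similar log reductions across 10^5 to 10^9 cfu/mL.

1. Use 2.5 × 10^8 cfu/mL, since density × 0.4 mL × 10^(−4) then gives 10,000 survivors.
2. Harvest extra agar plates, because broth-grown cells die less readily.
3. Stay at 40 minutes, because time governs the kill.
4. Confirm that low, middle and high densities give matching reductions within one run, since findings differ between laboratories.
5. Record the raised inoculum, because it modifies the standard.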